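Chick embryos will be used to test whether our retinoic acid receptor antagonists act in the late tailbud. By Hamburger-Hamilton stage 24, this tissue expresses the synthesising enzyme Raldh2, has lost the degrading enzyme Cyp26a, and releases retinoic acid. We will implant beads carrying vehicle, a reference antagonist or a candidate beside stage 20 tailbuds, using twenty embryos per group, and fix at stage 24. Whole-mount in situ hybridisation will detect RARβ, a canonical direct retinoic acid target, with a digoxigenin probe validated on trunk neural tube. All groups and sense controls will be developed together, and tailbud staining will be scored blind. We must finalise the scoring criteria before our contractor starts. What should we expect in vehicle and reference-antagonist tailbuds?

The tempting expectation is strong RARβ staining with vehicle and weak staining with the reference antagonist. For that to work, the tailbud must transcribe detectable RARβ to begin with. Raldh2 expression, loss of Cyp26a and retinoic acid release establish that it is a source of ligand. Whether its own cells switch on a particular target also depends on receptors, cofactors and accessible chromatin. Validation on trunk neural tube shows that the probe works, but leaves that question open. If the baseline is near zero, even an excellent antagonist will appear inactive.

The beads could lower the baseline further, since implantation wounds tissue and some bead materials bind retinoic acid. However, a small bead is unlikely to exhaust a continuing source, and all groups receive one. Probe trapping and prolonged colour development could give false staining, but sense controls developed alongside should expose that.

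Retinoic acid also promotes differentiation and cell death as elongation ends, so antagonists may change the tailbud's shape. That alone should not erase staining within the tissue. It matters mainly if the tailbud is already blank, when a shifted boundary with RARβ-positive neural tube could pass for a response. This returns us to the missing baseline, which neither twenty embryos per group nor blind scoring can supply in advance.

We should therefore be prepared for faint or absent staining in both vehicle and reference-antagonist tailbuds. We cannot be sure that this will happen, but it is too plausible to write a positive vehicle result into the contract. Before finalising the criteria, we should run a small vehicle and reference pilot at stage 24, scoring the tailbud separately from adjoining neural tube and using trunk staining to confirm that hybridisation worked. Loss of RARβ should become our criterion only if vehicle tailbuds stain clearly and the reference reduces that signal. If both are blank, we need a different readout, and the result says nothing about whether the candidates act there.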